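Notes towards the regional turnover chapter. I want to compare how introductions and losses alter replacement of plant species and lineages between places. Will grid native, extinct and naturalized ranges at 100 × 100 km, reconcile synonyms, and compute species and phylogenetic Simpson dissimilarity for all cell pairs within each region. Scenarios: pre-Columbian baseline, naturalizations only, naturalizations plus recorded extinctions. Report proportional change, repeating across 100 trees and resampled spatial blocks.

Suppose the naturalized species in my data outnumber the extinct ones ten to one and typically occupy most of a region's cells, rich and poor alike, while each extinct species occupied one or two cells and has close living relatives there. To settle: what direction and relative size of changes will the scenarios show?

Simpson dissimilarity is the fraction of the poorer cell's flora that is absent from the richer one, so it is worth asking whether the index itself favours naturalizations. It ignores losses unique to the richer cell, but your extinct species touch so few pairs that another index would hardly reverse the ranking. Your introductions reach rich and poor cells alike, so they add real sharing.

The baseline also differs in how well it is recorded. Undocumented extinctions are missing from every scenario, so their effect is omitted rather than cancelled. However, they would need to be very numerous or widespread to rival your introductions.

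Finally, patchy introductions can differentiate cells that were nearly identical. Species independently occupying 80% of cells have a turnover of roughly 0.2, so pairs starting below that could rise. This should mainly affect close neighbours.

Expect naturalizations to lower mean species and phylogenetic turnover and to account for nearly all the change. Adding extinctions should give a very small further decline, especially slight for lineages, because surviving relatives retain most of the branches. The absolute phylogenetic decline will probably be smaller than the species decline, although its lower baseline means that the proportional change need not be.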